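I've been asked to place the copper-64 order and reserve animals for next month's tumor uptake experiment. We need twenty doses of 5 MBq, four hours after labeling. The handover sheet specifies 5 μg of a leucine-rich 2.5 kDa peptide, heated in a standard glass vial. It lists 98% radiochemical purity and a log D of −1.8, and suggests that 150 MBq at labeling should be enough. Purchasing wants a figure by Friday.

A purity result describes only the liquid that was sampled. It tells me nothing about tracer on the wall, and with so little of a peptide carrying hydrophobic residues, that could exceed 80%, whatever the log D.

My supply is starting activity × recovery × purity × decay factor. At one fifth recovery, 150 × 0.2 × 0.98 × 0.80 gives about 24 MBq, enough for four mice. That loss is thinly documented, so I need a pilot before committing.

I'll label 5, 15 and 30 μg in silanized vials, with a plain vial for comparison, using our real volume and heating. I'll count the liquid and emptied vials, and divide decay-corrected withdrawn activity by starting activity.

Would extra peptide spoil uptake? Fifteen micrograms is 6 nmol, giving 25 GBq/μmol at 150 MBq. Uptake can peak at intermediate molar activity, but I need biodistribution to locate our range. If it lies higher, I'll order more copper and use part of the batch. Friday's figure stays provisional until a full-scale run confirms it.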